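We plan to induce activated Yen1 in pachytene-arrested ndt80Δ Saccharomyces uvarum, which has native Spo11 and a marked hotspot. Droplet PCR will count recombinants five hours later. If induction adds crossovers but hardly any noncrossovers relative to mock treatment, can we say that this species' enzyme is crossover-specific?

Best answer: You are comparing against a baseline that may still be growing. Anything that taps the source of that growth hides part of its own output, because it replaces product that would have appeared regardless.

In S. cerevisiae, breaks persist during this arrest and keep generating noncrossovers. Unbiased Yen1 then seems crossover-specific, probably because it also cleaves their young precursors. Whether S. uvarum behaves likewise needs checking, but counting droplets wouldn't protect you, and you might announce a species difference that doesn't exist.

Follow the mock culture over those five hours. If noncrossovers increase, let junctions accumulate and then disable break formation, for instance by Rec104 anchor-away. Try 1 µg/mL rapamycin once about 80–85% of cells are fully synapsed, and pilot the wait, starting from an hour. Induce after both products have levelled off, and claim specificity only if the gains from then on still strongly favour crossovers.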